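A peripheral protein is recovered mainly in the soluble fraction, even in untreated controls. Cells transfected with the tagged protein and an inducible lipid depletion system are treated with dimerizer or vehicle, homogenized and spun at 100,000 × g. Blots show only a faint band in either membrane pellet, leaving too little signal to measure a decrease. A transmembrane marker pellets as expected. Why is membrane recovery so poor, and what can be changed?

Most likely, the protein dissociates during fractionation. Peripheral proteins often bind lipids weakly and exchange within seconds, so diluting the cytoplasm into homogenization buffer shifts them into solution. Salt weakens electrostatic binding further, and phosphoinositides can be degraded in the lysate. The transmembrane marker shows that membranes pellet, but cannot report any of these losses.

The other possibility is that little protein was bound to begin with, because overexpression saturates its sites, the tag interferes, or the depletion system is active without dimerizer. Imaging untreated live cells, with a fluorescent version if necessary, is the quickest test. A clear rim points to loss during preparation. If there is no rim, lower expression, move the tag, and compare cells lacking the depletion constructs. If your system uses Lyn11-FRB, that anchor may itself reduce binding in both samples, so compare the protein with and without it and try less anchor if it does.

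To improve recovery, homogenize in only two or three cell pellet volumes of ice-cold, detergent-free buffer, such as 20 mM HEPES at pH 7.4, 250 mM sucrose and 1 mM EGTA with protease and phosphatase inhibitors. EGTA limits phospholipase C activity, but should be omitted if binding requires calcium. Spin promptly and do not wash the pellet. Blot equal cell equivalents of every fraction, including any low-speed pellet, and include a lipid-binding mutant if available, since low salt encourages nonspecific sticking.

If recovery stays poor, try crosslinking intact cells after dimerizer treatment, starting with 1 mM DSP in PBS for 30 minutes on ice and quenching with 20 to 50 mM Tris. Reducing sample buffer cleaves the crosslinks. This needs a soluble control such as GAPDH, because cytosolic proteins can also become trapped.

For a rapidly exchanging protein, however, the better choice is to measure release in live cells by confocal or TIRF microscopy. Each cell supplies its own baseline, and cells missing a depletion component can be excluded, whereas a blot averages them in. If biochemical evidence is essential, cosedimentation of purified protein with liposomes, with and without the target lipid, tests the dependence directly.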